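**When a combined score stays flat**

An electrophysiologist naturally takes a low locking score to mean that a neuron ignores rhythmic stimulation. But the score averages spike timings as arrows around a circle. A cell firing faithfully at two opposite phases scores near zero, and its histogram reveals why. In general, a null summary may contain strong effects pointing opposite ways.

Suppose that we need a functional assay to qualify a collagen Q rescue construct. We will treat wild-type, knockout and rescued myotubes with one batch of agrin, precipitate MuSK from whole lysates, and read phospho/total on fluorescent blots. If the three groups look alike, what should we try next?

Here again, a single score depends on two quantities that can pull against each other. The counterparts of the opposed firing peaks are the fraction of MuSK that agrin can reach and the activation of that fraction. Available evidence, which is modest, has the first falling by around 40% in knockouts while the second rises, with total MuSK constant. A working construct could reverse both and be discarded as inactive.

Spike timings can simply be reanalysed, but these blots hold no record of receptor location, so new cultures are needed.

1. Plate vehicle, agrin and surface-labelling dishes for each group. Keep the last unstimulated, since activation can drive internalisation.
2. Apply membrane-impermeable biotin to the labelling dishes, quench, lyse and capture with streptavidin. Confirm that cytosolic proteins are absent.
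3. Measure captured MuSK over transferrin receptor (S), input MuSK (T) and vehicle-subtracted phospho/total (R), each relative to wild type.
4. Report R, S and R × T/S for every replicate. Successful rescue should raise S and lower the corrected value towards one.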